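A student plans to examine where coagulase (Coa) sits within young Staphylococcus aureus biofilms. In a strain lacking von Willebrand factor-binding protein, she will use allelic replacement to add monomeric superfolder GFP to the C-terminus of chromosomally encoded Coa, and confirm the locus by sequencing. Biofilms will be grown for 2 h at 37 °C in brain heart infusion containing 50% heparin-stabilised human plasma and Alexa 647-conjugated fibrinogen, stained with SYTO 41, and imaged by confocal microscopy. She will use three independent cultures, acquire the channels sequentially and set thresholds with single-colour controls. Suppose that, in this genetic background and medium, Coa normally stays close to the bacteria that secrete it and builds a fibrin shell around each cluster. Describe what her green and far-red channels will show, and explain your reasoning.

The expected image depends on whether Coa still works and remains visible after everything added to the experiment. Heparin is the first candidate for interference, since it is there to prevent clotting and would have to block Coa-driven clotting substantially to remove the shells. It acts mainly by accelerating antithrombin, however, and the Coa–prothrombin complex is largely resistant to that inhibition. Heparin therefore suppresses ordinary coagulation while allowing the bacteria to make fibrin. The plasma supplies prothrombin and abundant fibrinogen, with which the labelled fibrinogen copolymerises.

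The tag could also disturb Coa or fail to fluoresce after export. Prothrombin activation requires the free N-terminus of mature Coa, which a C-terminal fusion preserves. GFP lies near the fibrinogen-binding repeats, but a small monomeric domain is unlikely to abolish binding across several repeats. Superfolder GFP folds well after Sec secretion and matures within roughly tens of minutes, so only the newest protein should be dark at 2 h.

Finally, the medium and plasma contribute green autofluorescence, and SYTO 41 could leak into the green channel. Sequential acquisition and single-colour controls address the leakage, while diffuse background should lower contrast without creating bright rims around cells.

The green channel should therefore show Coa concentrated at and just around the bacterial surfaces, as rims or patches outlining the SYTO 41-stained cells and clusters, with little signal farther away. The far-red channel should show a fibrin shell around each cluster, possibly with some strands extending outwards, over a dimmer background of soluble fibrinogen. The two signals should overlap most strongly near the cells, because retained Coa activates prothrombin and converts fibrinogen there. With von Willebrand factor-binding protein absent and host thrombin inhibited, this fibrin can reasonably be attributed to Coa.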